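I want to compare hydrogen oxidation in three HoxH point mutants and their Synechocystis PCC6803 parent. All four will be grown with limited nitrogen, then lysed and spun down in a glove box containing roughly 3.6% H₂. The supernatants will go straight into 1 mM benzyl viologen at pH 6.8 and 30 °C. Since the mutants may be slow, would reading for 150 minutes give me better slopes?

**Best answer:** Extra time alone won't help, because even wild-type supernatant levels off at around 30 minutes without ever meeting air. First exchange each sample into anoxic buffer on a desalting column, then supplement it with 2.5 mM reduced glutathione. For the parent, expect about twice the top rate and a reaction lasting over two hours. Seconds of air remove roughly nine tenths of the starting rate, which could pass for a mutant defect, and recovery with glutathione is sluggish and incomplete. Give all four strains both treatments inside the box, then compare their steepest slopes at matched protein.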